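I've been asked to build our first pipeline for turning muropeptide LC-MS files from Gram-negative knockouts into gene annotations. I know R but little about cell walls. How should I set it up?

I'd build it in three stages: identify muropeptides, compare each knockout with its parent, and translate the changes into proposed functions. First ask whether the files are digested walls or soluble extracts, and whether samples were borohydride-reduced, because that determines your mass library.

Convert to centroided mzML with msconvert, then pick, align and group peaks with xcms. For high-resolution data, start around 10 ppm. Collapse isotopes, adducts and charge states, match against a library of monomers and crosslinked forms, and confirm important peaks by MS/MS. PGFinder is a good ready-made alternative for matching deconvoluted masses, while Skyline suits a short target list.

Aim for at least three biological replicates, with parent samples, blanks and pooled controls in every batch. Normalize wall digests to total muropeptide signal and soluble extracts to biomass and an internal standard. Analyze log intensities in limma, including batch and controlling the false discovery rate.

Summarize walls by crosslinking, stem length and anhydro content, which reflects glycan chain ends. More pentapeptide suggests lost D,D-carboxypeptidase activity, fewer 3-3 crosslinks suggest lost L,D-transpeptidase activity, and fewer anhydro ends suggest lost lytic transglycosylase activity. Combine these with InterPro domains, and keep annotations provisional until complemented, since effects can be indirect and redundancy hides others.

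Soluble fragments inherit the wall's composition, so more anhydro-tetrapeptide and less anhydro-tripeptide can mean losing either a cytoplasmic L,D-carboxypeptidase or a periplasmic L,D-transpeptidase. Complementation won't distinguish them. Leave reaction and compartment unresolved unless accumulating UDP-MurNAc-tetrapeptide supports the first or wall digests support the second. Species may differ, so flag these calls for a purified-enzyme assay.

Start with wild type and a known mutant, such as E. coli dacA, and have a colleague check those assignments before scaling up.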